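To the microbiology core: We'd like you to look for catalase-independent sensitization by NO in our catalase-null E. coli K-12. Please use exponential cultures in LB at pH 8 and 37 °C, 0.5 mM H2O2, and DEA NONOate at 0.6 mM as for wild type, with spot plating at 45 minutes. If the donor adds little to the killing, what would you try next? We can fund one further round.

Thanks for the details. We notice that the treatment strength comes from a strain with the principal target intact. A weak response usually tempts people to add more, but this can backfire when a compound has competing effects. Once the surviving pathway is saturated, an increase can only feed whatever works against it.

In your strain, the pathway left is respiratory arrest, which encourages Fenton damage and is complete at around 0.03 mM donor. Wild type needs far more because catalase is harder to inhibit. High NO also defends cells against peroxide, possibly by capturing iron, so a disappointing result would probably reflect cancellation. Harsher peroxide could confuse matters further, since high donor can actually improve survival at strongly lethal doses.

Our next move would be a tenfold cut, to 0.06 mM donor with the same 0.5 mM H2O2, because the wild-type dose can bury the very pathway you want. We would set that within a matrix of 0, 0.06, 0.15 and 0.6 mM donor and 0, 0.25, 0.5 and 0.75 mM H2O2, expecting sensitization at the two lower donor doses. Please also send a derivative lacking flavin reductase (fre), if you have one. That deletion nearly abolishes low-dose sensitization, so we could check the pathway in the same round.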